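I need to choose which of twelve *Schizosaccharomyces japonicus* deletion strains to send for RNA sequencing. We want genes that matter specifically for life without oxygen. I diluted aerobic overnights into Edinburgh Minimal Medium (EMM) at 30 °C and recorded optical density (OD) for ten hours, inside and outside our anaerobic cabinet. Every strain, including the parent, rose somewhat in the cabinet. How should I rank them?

Hold off ranking until you know that the parent keeps growing in anaerobic EMM. Those first hours may reflect lipid reserves made in air, and a medium that fails the parent cannot reveal mutant growth defects.

Wild type needs no sterol supplement and can roughly match its aerobic rate in EMM at 37 °C. Experience with EMM nevertheless conflicts between laboratories, with no established explanation, so test it at your screening temperature.

Preculture the parent anaerobically to the end of exponential phase in oxygen-purged EMM and, separately, yeast extract with supplements (YES). Reinoculate into matching medium and measure growth beside aerobic flasks. Include *S. pombe*, since its sustained growth would flag oxygen.

If the parent grows in aerobic EMM and anaerobic YES but stalls in anaerobic EMM, move the screen to YES or buffered, supplemented yeast nitrogen base.

Then passage every mutant likewise, noting any that stall. Divide each anaerobic exponential slope of ln(OD) by its aerobic counterpart, and prioritize ratios reproducibly below the parent's.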